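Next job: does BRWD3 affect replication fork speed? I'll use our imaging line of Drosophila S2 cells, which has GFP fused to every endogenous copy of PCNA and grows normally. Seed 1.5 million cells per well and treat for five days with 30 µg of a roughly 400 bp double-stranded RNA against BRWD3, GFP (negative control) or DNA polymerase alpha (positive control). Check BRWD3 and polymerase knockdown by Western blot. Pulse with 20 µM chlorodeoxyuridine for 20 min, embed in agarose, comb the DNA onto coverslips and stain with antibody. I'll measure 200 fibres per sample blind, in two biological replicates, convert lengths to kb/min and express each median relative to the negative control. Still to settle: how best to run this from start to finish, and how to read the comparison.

GFP dsRNA is not a negative control in this line. Every PCNA transcript carries the GFP sequence, so the dsRNA will direct destruction of the whole fusion message, and there is no untagged copy to compensate. Five days of RNAi in S2 cells should deplete PCNA substantially. Because PCNA is the sliding clamp for the replicative polymerases, I expect impaired replication in these wells, with fewer labelled fibres and probably shorter tracks.

That matters because every result is divided by this sample. With a slow reference, an irrelevant BRWD3 knockdown would appear to speed forks up, a real slowing could be hidden, and the polymerase alpha control could look ineffective. Blind scoring and replication would preserve the error, and my planned blots would miss it.

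I'll use a similar length and dose of dsRNA against lacZ instead, after checking that it matches neither the fly transcriptome nor the tagging cassette. I'll also include untreated cells and, ideally, a second non-overlapping BRWD3 dsRNA. On day five I'll count cells and blot for BRWD3, polymerase alpha and PCNA, confirming that lacZ leaves growth and PCNA unchanged.

Then I'll give all samples the same 20 min pulse, stop it promptly on ice, embed and comb. A DNA counterstain will let me exclude tracks that end at a fibre break. I'll measure 200 per sample blind, convert to kilobases with the calibrated stretching factor (about 2 kb/µm) and divide by 20 min.

Each median will be expressed relative to lacZ from the same replicate, treating replicates as the independent units and adding a third if the effect is modest. LacZ should match untreated cells, and polymerase alpha depletion should shorten tracks. If so, consistently shorter BRWD3 tracks suggest that it supports fork progression, longer tracks suggest that it restrains forks, and similar lengths mean no detectable effect at that level of knockdown.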